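Can a consistent measurement be consistently wrong? In mice with degenerating retinas, the anaesthetic urethane makes a spontaneous electrical rhythm slower and more sharply defined, for unknown reasons. Recording more mice only confirms the altered frequency. Anything given to every subject to permit measurement can move the whole baseline.

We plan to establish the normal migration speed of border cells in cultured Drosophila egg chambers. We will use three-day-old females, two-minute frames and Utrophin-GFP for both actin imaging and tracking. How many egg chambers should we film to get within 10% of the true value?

Again, a measuring aid reaches every specimen and could act on it, though by a different route.

| Retina | Egg chamber |
|---|---|
| Urethane | Actin reporter |
| Rhythm frequency | Migration speed |
| More mice | More movies |

Suspect an underestimate that no sample size will cure. In pupal fat body cells with Lsp2-Gal4, LifeAct-GFP is preferred because it leaves speed without significant change. Utrophin-GFP slows those cells, and even GMA-GFP, with good images and prior use there, alters speed.

Border cells need their own check. Pilot LifeAct-GFP and Utrophin-GFP against no actin reporter, tracking nuclear mCherry with one driver throughout. Choose a reporter with normal actin dynamics and bias well below 10%, then calculate replicates from its variability.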